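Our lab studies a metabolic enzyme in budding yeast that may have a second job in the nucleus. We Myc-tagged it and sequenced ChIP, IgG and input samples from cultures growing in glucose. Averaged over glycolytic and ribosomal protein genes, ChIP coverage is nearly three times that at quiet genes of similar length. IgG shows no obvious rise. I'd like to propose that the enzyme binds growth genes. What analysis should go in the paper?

Your decisive experiment is the same anti-Myc ChIP in an untagged strain grown identically. Highly transcribed yeast genes can exceed input without any target protein, and IgG can miss this.

Begin with the data you have, since uneven chromatin recovery alone can raise coverage two- to threefold. Process ChIP and matched input identically, and plot both across growth genes and quiet genes, aligned at equivalent positions. From summed reads in each bin, compute R = (growth ChIP/growth input)/(quiet ChIP/quiet input). Use Fisher's exact test on the four counts. To calibrate it, repeatedly reassign gene labels while keeping each gene's ChIP and input paired, lowering the 0.01 cutoff if well over 1% of bins pass.

A ratio near one means you have no detectable enrichment beyond input. For a higher ratio, check that depleted input isn't the cause, then calculate R for the untagged strain using its own input. If it is equally elevated, your data do not support binding. Propose occupancy only if enrichment depends on the tag or an independent assay verifies it.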